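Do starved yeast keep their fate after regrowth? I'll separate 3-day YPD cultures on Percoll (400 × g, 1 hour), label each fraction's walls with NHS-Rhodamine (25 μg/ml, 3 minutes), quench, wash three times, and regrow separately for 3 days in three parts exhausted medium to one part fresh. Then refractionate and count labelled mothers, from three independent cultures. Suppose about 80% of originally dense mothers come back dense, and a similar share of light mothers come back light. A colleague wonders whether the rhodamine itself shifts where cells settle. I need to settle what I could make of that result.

Let's start with what the dye would have to do. A yeast cell weighs tens of picograms, and separating these fractions involves density differences of roughly a percent or more. A brief surface label should add far too little mass to bridge that gap. It could conceivably act through stress or clumping, but three minutes at 25 μg/ml, followed by quenching and washing, is mild. We also give both fractions the same treatment. A common shift would push both towards one band, whereas we see them returning to opposite bands. Running labelled and unlabelled aliquots side by side would answer your colleague directly, but I would expect them to match.

Next, we should ask whether the mothers really leave starvation, since cells that simply sat there could keep their density. One part fresh YPD in four supplies about 0.5% glucose, ample to trigger exit from quiescence and support several divisions from a dilute inoculum. Most cells from a three-day culture should still be able to respond, although the light fraction will contain more that cannot. To explain away the result, nondividers would have to make up much of the labelled population, which is unlikely at this age with that inoculum. Because old wall stays with the mother, we can check as we count: unlabelled daughters should greatly outnumber labelled cells, and an early look at budding will show how widely the mothers participated.

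So we can reasonably read the result as showing that mothers tend to return to their previous density class after regrowth and renewed starvation, with about a fifth switching. Rhodamine is an unlikely explanation. We should calculate those percentages from total labelled cells recovered in each band. The persistence could reflect replicative age or lasting physiological differences, and it would not by itself show that daughters inherit the fate.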